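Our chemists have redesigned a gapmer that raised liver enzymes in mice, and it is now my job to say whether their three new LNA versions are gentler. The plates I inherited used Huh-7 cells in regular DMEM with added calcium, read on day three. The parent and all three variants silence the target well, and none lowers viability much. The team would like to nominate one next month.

The parent injures mice and looks fine here, so these plates cannot show an improvement. Delivery evidently works. I suspect the glucose, because hepatoma cells can cover their ATP needs through glycolysis while their mitochondria are being damaged. I need them to depend on respiration.

I will redose in glucose-free DMEM with 10 mM galactose, 10% FBS and an extra 9 mM CaCl₂, keeping a matched glucose arm. The parent, the variants and a mouse-tolerated oligo will each be titrated to 2.5 µM. I will sample viability and caspase 3/7 from day two to day five, since cell loss can take three days. Each blank-corrected value gets divided by the oligo-free value for its own medium, as growth differs between sugars.

Before judging variants, I need healthy untreated galactose wells and a clear gap between the parent and the tolerated oligo. A variant that then stays flat across doses is worth nominating. Little gapmer evidence backs this assay, so that control check matters, and mice must still confirm the improvement.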